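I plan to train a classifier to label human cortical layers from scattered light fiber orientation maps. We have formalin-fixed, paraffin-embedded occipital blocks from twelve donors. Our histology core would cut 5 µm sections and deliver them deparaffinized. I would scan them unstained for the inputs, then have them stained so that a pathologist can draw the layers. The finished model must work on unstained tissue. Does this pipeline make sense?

Ask the core to deliver the slides with the wax still on. In at least some sections like yours, gray matter gives fiber orientations in paraffin and loses them after xylene, while white matter keeps its own. Your classifier could learn to find the white matter border yet have only noise with which to separate the layers.

Scan each waxed slide through all illumination angles. These slides are much brighter, so shorten the exposure until no angle saturates. Confirm that cortical pixels show paired peaks, with directions that match their neighbors and do not track knife marks. Then return the slides for dewaxing and hematoxylin and eosin staining, and register the pathologist's outlines to the paraffin maps. Split training and test data by donor.

Staining brings back some cortical orientations, so stained slides could support a separate model. They may recover only part of the map, however, and mixing stages would let preparation differences leak into your features.

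Since your model must work without a stain, train it and run it on paraffin scans.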